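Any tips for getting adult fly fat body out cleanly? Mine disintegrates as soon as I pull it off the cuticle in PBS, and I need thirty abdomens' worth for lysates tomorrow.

I'd stop pulling it off and lyse it on the cuticle. Adult fat body is a thin, fragile sheet that rarely comes away whole, so the usual preparation for lysates is the emptied abdominal carcass with the fat still attached.

Anaesthetise the flies, dip them briefly in 70% ethanol so they wet properly, and dissect in cold PBS without detergent. Separate the abdomen, pull off the posterior tip to draw out the gut and gonads, then open it along the ventral midline, sparing the dorsal fat. Clear out any remaining crop, Malpighian tubules and especially ovaries, since a few stray eggs add a lot of protein.

Touch each carcass to a tissue and transfer it straight into a tube on dry ice. For thirty, grind with a pestle in about 150 to 300 µl of cold RIPA with protease inhibitors, plus phosphatase inhibitors if needed. Leave on ice for 15 minutes, then spin at top speed for 10 minutes at 4°C. Take the liquid from beneath the fat layer and spin it again, because lipid upsets protein assays and smears gels.

The carcass also contains oenocytes, heart, muscle and epidermis, so describe it as fat body enriched. If you need purer material, pin the abdomen open in a small drop of cold Schneider's medium without serum, loosen the fat with a tungsten needle and collect the fragments by pipette. Rinse the tip with BSA and then buffer to reduce sticking, and transfer directly into concentrated lysis buffer, as the fragments float and pellet poorly. Expect to need more flies this way.

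If the experiment allows, use well-fed females about five to seven days old, which have plenty of adult fat. In the first couple of days after eclosion, much of what you see is loose larval fat cells, which scatter however gentle you are. Allow about 90 minutes tomorrow, including a few practice flies.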